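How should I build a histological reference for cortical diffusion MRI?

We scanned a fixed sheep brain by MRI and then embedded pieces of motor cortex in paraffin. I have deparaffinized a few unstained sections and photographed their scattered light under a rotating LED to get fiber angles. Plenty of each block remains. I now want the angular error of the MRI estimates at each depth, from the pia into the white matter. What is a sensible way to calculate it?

First cut new sections and scan them with the paraffin still in. Xylene leaves unstained tissue nearly transparent, so white matter stays measurable while cortical angles become noise. Your present reference could make MRI look wrong throughout the cortex, and staining would only partly repair it.

Dry 5 µm sections below the wax's melting point and use no solvents or solvent-based mountant. Reset the exposure on the wax to avoid saturation, then hold it constant through a full rotation in 10–15° steps at about 45° incidence. Divide each frame by its blurred, normalized diffuser frame. Opposing intensity peaks give the angle (φ₁ + φ₂)/2, modulo 180°.

Evidence for the benefit of wax is limited, so confirm that cortical directions are coherent and repeat in adjacent sections.

Then register the datasets, project the MRI directions into the section plane, and match them to the dominant optical direction in each voxel. With both angles between 0° and 180° and absolute difference d, report min(d, 180° − d) by depth.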